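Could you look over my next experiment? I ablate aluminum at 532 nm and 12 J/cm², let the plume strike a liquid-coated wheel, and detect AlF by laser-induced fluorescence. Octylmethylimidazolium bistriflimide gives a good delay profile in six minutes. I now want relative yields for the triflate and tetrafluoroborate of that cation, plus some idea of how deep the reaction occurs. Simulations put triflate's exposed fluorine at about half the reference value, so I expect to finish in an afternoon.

Allow much longer for triflate. Expect about a tenth of the reference signal or a little less, even though both anions hold fluorine in CF₃ groups. Competing reactions or AlF loss are the likely cause, although the mechanism is unproven.

1. **Plan from each anion's measured response.** Take the signal ratio r to bistriflimide as 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate, whatever their simulated exposure. Any untested anion needs a pilot that allows for a signal more than tenfold below prediction.

2. **Recalculate the time.** Equal signal-to-noise takes 6/r minutes under signal shot noise, or 6/r² under background noise. At r = 0.07, that is about an hour and a half or 20 hours. Compare the noise on and off resonance to see which applies.

3. **Raise the fluence.** Start near 42 J/cm², since triflate may be unquantifiable at your present setting. Retime the reference there and substitute that time for the six minutes.

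4. **Alternate sample and reference at identical fluence.** Integrate each profile over ablation–probe delay, cutting off before wall-scattered AlF comes back.

5. **Verify any unexpectedly low yield.** Use an independently sourced batch checked by proton and fluorine NMR.

6. **Assess depth at two fluences where signal permits.** Compare yield ratios with those predicted by bulk fluorine number density and by fluorine's fraction of solvent-accessible area. For the latter, count only atoms first struck by a 0.18 nm radius probe dropped along the beam. Bistriflimide and tetrafluoroborate usually fall nearer the bulk limit, probably because fast projectiles penetrate the alkyl layer. A move toward the surface limit at lower fluence suggests shallower sampling, while a yield far below both indicates chemistry.

This guidance rests on a few salts in one apparatus, with the reactive species unidentified. Update r from your first alternating runs.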